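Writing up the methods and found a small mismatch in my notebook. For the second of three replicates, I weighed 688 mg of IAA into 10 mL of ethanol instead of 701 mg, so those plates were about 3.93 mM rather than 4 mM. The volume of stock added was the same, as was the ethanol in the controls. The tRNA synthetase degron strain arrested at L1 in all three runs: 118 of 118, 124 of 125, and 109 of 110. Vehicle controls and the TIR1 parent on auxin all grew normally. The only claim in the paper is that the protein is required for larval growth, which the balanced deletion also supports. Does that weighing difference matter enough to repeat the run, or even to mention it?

No, it doesn't justify repeating the run, and it doesn't need a mention in the paper. The difference is just under 2%, which is comparable to the variation you get from pipetting the stock, measuring the agar volume or letting plates dry. At the precision you are reporting, 3.93 mM is 4 mM.

Your results are also clear. The second replicate gave 99.2% arrest, against 100% and 99.1% in the other two. The controls rule out ethanol or auxin toxicity as the explanation, the deletion supports the conclusion independently, and your claim doesn't depend on an exact dose.

For the methods, you could write: "IAA was dissolved in ethanol at 400 mM and added to the medium at a final concentration of 4 mM. Control plates received the same volume of ethanol."

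Leave the actual weight in your notebook, report all three replicates (351 of 353 arrested, or 99.4%), and carry on writing.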